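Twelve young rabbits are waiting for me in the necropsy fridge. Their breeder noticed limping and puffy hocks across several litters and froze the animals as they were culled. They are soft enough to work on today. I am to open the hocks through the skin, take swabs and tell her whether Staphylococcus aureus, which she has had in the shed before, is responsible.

Most people would just singe and cut. But bacteria deep in thawed fur may survive that, and S. aureus can live on healthy rabbits. My order will be to clean the site, disinfect with 70% alcohol, dry completely, remove the alcohol from the bench, and give 2–4 seconds of flame. This only reduces carryover, so an outwardly normal joint comes first as my control. If controls grow staphylococci equally often, finding them proves little. Support for this is modest and comes from piglets, so I should count how many cultures remain mixed.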